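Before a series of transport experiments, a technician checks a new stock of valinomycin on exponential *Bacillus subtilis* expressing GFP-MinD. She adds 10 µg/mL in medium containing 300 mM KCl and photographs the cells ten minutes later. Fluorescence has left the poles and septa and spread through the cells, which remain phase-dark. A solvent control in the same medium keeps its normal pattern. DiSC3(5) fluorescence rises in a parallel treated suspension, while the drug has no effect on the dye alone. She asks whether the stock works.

To interpret a protein's response to depolarization, ask whether it needs the membrane potential to bind and what happens to the domain it occupies. The expectation that it will disperse fails for a protein such as MurG, which apparently binds without the potential and follows fluid microdomains. Valinomycin clusters some of those domains, leaving MurG on the membrane in large foci beside small ones. Because lipid II binders also produce large foci, MurG images must be judged by the signal that remains outside them.

The reporter here is MinD, whose normal membrane binding does depend on the potential. Its departure from the poles and septa can therefore be read in the ordinary way, and there is no need to score classes of foci.

Compare treated cells with the matching control, record the loss of the normal pattern, and check that the dye agrees. MinD also responds to some drugs that do not depolarize, but the DiSC3(5) measurement supplies independent confirmation. The stock depolarizes these cells, and the technician can proceed with her transport experiments.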